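Mice carrying human antibody receptors are meant to reveal whether human antibodies protect against tuberculosis. Yet even untreated, they can have fewer lung bacteria than ordinary mice at two weeks, for unknown reasons, which may leave less protection to detect.

Yeast deletion strains are used to rank enzymes by the growth they restore. An inherited strain can have its own growth ceiling, possibly from chromosome rearrangements, so that weak and strong enzymes tie. In both assays, the host helps set a number credited to the treatment.

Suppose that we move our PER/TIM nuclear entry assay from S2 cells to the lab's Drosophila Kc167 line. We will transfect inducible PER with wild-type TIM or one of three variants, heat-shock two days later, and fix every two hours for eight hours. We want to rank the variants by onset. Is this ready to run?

The plan borrows a schedule and assumes that the new host transports normally. Like the mice, these cells may have their own baseline, and like the yeast, they may impose a ceiling that makes different variants look alike.

Entry requires importin α1. Some S2 sublines appear to have too little, although it does not seem to limit period in flies. For Kc167 this is only a suspicion, but having a candidate lets us test a supplement without rebuilding the host. Before ranking anything:

1. Immunoblot for importin α1.
2. Pilot wild-type PER and TIM with constitutive full-length importin α1 or empty vector, adding samples at zero, one and three hours.
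3. Blind-score at least 100 cells per condition.
4. If importin makes entry earlier or more complete, compare variants with a fixed amount, keeping matched unsupplemented wells.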